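You might glance at week-old blood cultures, see natural killer cells releasing their granules equally well in low and normal oxygen, and decide that oxygen never mattered. You would have missed the suppression on day three. Their interferon deficit even reverses by day seven, probably because dividing control cells make less.

Or take manganese, injected into a mouse's cortex to trace connections by MRI. Some distant targets light up within hours and are dimmer the next day, probably because the supply runs down while clearance continues. Different biology, but in each case the clearest contrast has passed before the late observation.

Keep those in mind for this prediction.

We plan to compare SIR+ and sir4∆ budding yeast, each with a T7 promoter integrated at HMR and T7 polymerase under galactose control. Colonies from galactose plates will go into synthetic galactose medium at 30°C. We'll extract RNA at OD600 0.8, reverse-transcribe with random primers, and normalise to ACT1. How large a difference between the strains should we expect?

The stimulus has been present since before there were colonies, and we sample just once, so anything that narrows the contrast has had days to work. That harvest is our week-old culture, or our next-day scan. We should suspect a small difference, which could fool us into thinking that the polymerase hardly notices silencing.

How small? No analogy gives you that, and don't borrow the interferon reversal. At HMR, expect about 2.5-fold. Two hours after induction, though, expect about 200-fold. Silenced chromatin resists strongly and then leaks, possibly through brief openings during replication.

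To see that resistance, keep the strains off galactose, plates included. Grow them in 2% raffinose to OD600 0.7, take a baseline, and add galactose to 2%. Collect at 0.5, 1, 2, 4 and 8 hours, diluting with warm galactose medium to hold the density steady. Plan your comparison for two hours, and always quote the time with the ratio.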